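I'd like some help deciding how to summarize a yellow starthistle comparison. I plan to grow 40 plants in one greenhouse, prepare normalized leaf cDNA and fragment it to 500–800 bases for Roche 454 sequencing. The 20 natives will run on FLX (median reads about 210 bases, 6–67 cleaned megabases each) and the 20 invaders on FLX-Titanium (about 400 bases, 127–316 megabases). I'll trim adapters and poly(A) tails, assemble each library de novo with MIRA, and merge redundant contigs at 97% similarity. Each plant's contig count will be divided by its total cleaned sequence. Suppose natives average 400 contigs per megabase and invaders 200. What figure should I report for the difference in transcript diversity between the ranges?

Dividing contigs by megabases assumes that contig number grows in proportion to sequencing effort. A leaf contains a finite set of transcripts, however, so additional reads increasingly join existing contigs or bridge them together. Contigs per megabase therefore fall at greater depth even when the underlying diversity is identical. Normalizing the cDNA evens out abundance but does not remove this saturation.

Here the effect is likely to be large. The depth ranges do not overlap, and their midpoints differ about sixfold. As an illustration, a native with 35 megabases at 400 per megabase yields 14,000 contigs, while an invader with 220 megabases at 200 yields 44,000. One transcript pool sampled at those two depths could readily give both results.

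Read length adds a second bias. Longer Titanium reads bridge gaps more readily, but provide fewer reads per megabase, changing both fragmentation and transcript detection. Merging at 97% similarity cannot join fragments that do not overlap. This effect is probably smaller than that of depth, but platform coincides completely with range, so the common greenhouse cannot control for it.

No diversity difference should be reported from these figures, since the apparent twofold native advantage could arise entirely from sequencing effort. The best remedy is to sequence both ranges together on one platform at similar depth. Otherwise, invader reads should be trimmed to match the native length distribution, and all libraries subsampled to equal read numbers and reassembled, dropping the shallowest if necessary. Comparing rarefaction curves of distinct genes detected against a common reference would then show whether any difference remains.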